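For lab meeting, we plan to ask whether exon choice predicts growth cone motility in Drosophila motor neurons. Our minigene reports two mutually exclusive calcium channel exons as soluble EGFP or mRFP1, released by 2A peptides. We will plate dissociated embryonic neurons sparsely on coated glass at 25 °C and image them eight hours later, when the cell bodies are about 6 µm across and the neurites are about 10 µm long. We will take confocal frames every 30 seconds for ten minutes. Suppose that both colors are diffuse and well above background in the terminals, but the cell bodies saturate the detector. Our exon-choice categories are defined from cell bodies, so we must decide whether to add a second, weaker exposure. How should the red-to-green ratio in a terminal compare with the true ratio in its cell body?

The terminal should inherit the cell body's ratio if the two proteins mix faster than they are made, lost or bleached. EGFP and mRFP1 are essentially monomeric and nearly the same size. With a conservative cytoplasmic diffusion coefficient of 10 µm²/s, travel along the neurite takes roughly L²/2D = 100/20 = 5 seconds. Filling a terminal through a thin shaft could take tens of seconds or longer, but that is still brief beside eight hours in culture.

The colors do mature at different rates, which could matter in a long axon where distal protein is older. Here, both compartments draw on one pool, so maturation affects their ratios equally. The same mixing should erase any gradient from local translation or a recent change in splicing.

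Incomplete 2A release or sequestration in lysosomes could hold one color back. However, the diffuse terminal signals give no sign of trapping, and a soluble uncleaved product would still equilibrate over this distance.

A more troubling possibility is that the ratio reflects growth cone shape, creating a false correlation with motility. A thin, spreading terminal is dimmer, so background could pull its ratio toward a common value. Both colors are well above background, though, and thickness largely cancels when they occupy the same volume. Averaging over the whole terminal also limits the effect of small chromatic offsets, while sparse plating makes contamination from neighboring neurons unlikely.

Unequal bleaching could shift the ratio during the movie, since mRFP1 is generally less photostable. That would affect the shared pool and have little influence on the opening frame. Saturation corrupts the measured ratio in the cell body, but it does not alter the true one or the unsaturated terminal pixels.

The terminal's red-to-green ratio should therefore closely match the true cell body ratio, with high confidence for neurites this short. A second, weaker exposure is unnecessary. Exon-choice categories can be assigned from the background-subtracted terminal signal in the first frame, with category boundaries expressed for the same channel settings.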